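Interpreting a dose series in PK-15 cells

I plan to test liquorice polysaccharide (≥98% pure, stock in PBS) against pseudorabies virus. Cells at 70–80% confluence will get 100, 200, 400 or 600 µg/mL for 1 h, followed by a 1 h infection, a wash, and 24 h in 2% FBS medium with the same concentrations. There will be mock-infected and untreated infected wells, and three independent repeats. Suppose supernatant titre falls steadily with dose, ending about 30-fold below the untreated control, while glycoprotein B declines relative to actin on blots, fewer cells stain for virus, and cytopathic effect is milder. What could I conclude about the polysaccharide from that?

I picture what a PK-15 cell goes through. It sits for an hour in a dilute solution of a large, water-soluble sugar polymer, meets the virus, is washed, and spends a day in low serum with the polymer still around it. Even 600 µg/mL is only 0.06% by weight, so the osmotic load is negligible, and the untreated infected cells experience the same wash and serum drop.

Could that day of exposure make the cell too sick to produce virus? To explain a 30-fold fall through cell loss, most of the monolayer would have to disappear. Instead, the treated cells look healthier than the infected controls, and glycoprotein B falls relative to actin, so there is less viral protein per amount of cell material. A subtler metabolic slowdown is possible, but it would have to remove about 97% of virus output while leaving the cells looking well. That seems unlikely for this kind of material over one day. Uninfected wells given the same doses and a viability assay would put a number on the margin.

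I also follow the polysaccharide into the harvested supernatant, where it might inhibit the titration itself. Serial dilution should take it far below the tested concentrations, and carryover could not explain the reduced staining and glycoprotein B in the original wells.

I would conclude that the preparation inhibits pseudorabies virus multiplication in PK-15 cells in a dose-dependent way, by about 1.5 logs at 600 µg/mL, and that toxicity is an unlikely explanation. Because it is present before and after infection, I could not say whether it acts on the cells, on attachment and entry, or on later replication and spread. Adding it during separate time windows would be my next experiment.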